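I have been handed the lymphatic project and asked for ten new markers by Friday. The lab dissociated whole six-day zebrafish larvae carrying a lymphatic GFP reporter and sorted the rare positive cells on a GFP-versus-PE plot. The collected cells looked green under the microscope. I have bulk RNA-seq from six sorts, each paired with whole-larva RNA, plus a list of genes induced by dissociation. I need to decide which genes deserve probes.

The usual approach would be to rank by fold change, remove stress genes and take the top ten, but that could give me ten pancreatic genes. Digestive cells can enter the gate through autofluorescence or weak reporter activity. Either way they can look green, and they will recur in every replicate.

For a gene exclusive to one cell type, enrichment is about (s·x + b)/(r·x + b). Here s and r are that type's shares of sorted and reference RNA, x is expression within it, and b is background. Enzyme transcripts are abundant enough to approach s/r, so a hypothetical 4% of my sort against 0.2% of the larva gives twentyfold. Modest lymphatic transcripts get squeezed towards one.

That gives me this order of work.

1. I will label the leading genes by tissue. Any block from one organ is suspect, as are unfamiliar genes that track it across the six sorts.
2. I will find lyve1b and other established, restricted markers in the ranking. This matters most, because their positions tell me how deep to search, even if that means hundreds of rows. A widely expressed gene with little enrichment may still be present in my cells.
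3. I will choose candidates across that range for in situ hybridization in intact larvae, ordering well over ten probes because many may fail. Stress-like candidates get checked before I drop them. Running qPCR on the sorted RNA would only repeat any contamination.
4. Before another sort, I will run GFP-negative siblings through our gate. Their positive-event rate divided by the transgenic rate estimates the autofluorescent share, and I will tighten the gate if it is appreciable.
5. I will also image the viscera for faint GFP and test a pilot sort for elastase, trypsin and chymotrypsinogen by qPCR. Enrichment would mean removing the viscera or adding a second label.

The last two steps are reasoned rather than proven, so I will repeat the enzyme qPCR after any change. Friday's list will be labelled as candidates.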